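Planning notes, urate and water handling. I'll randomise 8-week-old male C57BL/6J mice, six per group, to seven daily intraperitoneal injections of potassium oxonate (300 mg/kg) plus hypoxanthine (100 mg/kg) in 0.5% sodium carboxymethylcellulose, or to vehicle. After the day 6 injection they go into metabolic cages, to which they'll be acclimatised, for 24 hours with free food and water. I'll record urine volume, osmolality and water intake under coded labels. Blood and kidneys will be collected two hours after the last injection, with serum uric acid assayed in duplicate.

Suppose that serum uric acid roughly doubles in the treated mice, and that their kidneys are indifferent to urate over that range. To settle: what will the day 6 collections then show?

Let's follow the water. It enters by bottle, food, metabolism and injection, and leaves in breath, faeces and urine. Both groups get the same injected volume and carboxymethylcellulose. Some urine dries on the funnel, lowering volume and raising osmolality, but with similar outputs we lose similar amounts. So for a difference, we need the drugs themselves to change solute excretion or renal concentrating ability.

First, could they act as osmotic diuretics? A 25 g mouse gets 7.5 mg of potassium oxonate, about 40 micromoles, or 80 micro-osmoles counting both ions. Hypoxanthine adds about 18 micromoles. Even if everything reaches the urine, we have added around 0.1 milliosmole to a daily output of roughly 2 to 4. That is a few percent, and the potassium is only about a tenth or less of what chow supplies. We would need several times this load to see it with six mice per group.

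Next, could something be left behind in the kidney? Hypoxanthine is salvaged or oxidised through xanthine to urate, and whatever escapes the partial uricase block becomes soluble allantoin. Xanthine can crystallise, but we haven't blocked xanthine oxidase, so it should keep moving along the pathway. Urate is the likelier deposit, since tubular concentrations far exceed those in serum. That could impair concentration, but it would be a urate effect, which we have supposed absent at this exposure. Checking the harvested kidneys for deposits, using alcohol-fixed tissue, would test that supposition. Direct drug toxicity isn't excluded, but we have no particular reason to expect enough to disturb water balance.

On our supposition, then, we expect the day 6 collections to show essentially the same urine volume, osmolality and water intake in both groups. Treated urine should contain more urate, but the extra solute will be lost in ordinary variation between mice.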